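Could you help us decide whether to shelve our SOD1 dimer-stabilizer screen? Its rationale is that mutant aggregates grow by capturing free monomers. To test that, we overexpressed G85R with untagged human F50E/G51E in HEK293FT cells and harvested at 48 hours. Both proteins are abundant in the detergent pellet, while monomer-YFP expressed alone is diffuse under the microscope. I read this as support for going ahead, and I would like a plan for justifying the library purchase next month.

Hold the purchase, because you would expect that monomer band whether or not capture occurs. Untagged F50E/G51E is nearly native when purified, yet by itself it reaches roughly A4V levels of insolubility under your conditions. Your images cannot exclude this. A fusion can look diffuse while the untagged protein pellets, and YFP can even raise wild-type insolubility without creating inclusions.

1. Put your effort first into the missing baseline. Express the untagged monomer without G85R, matching cells, expression, detergent and harvest time. Include separate wild-type and A4V transfections. Calculate aggregation index = pellet signal / supernatant signal.

2. Let that result determine the assay. A monomer index near wild type permits a pellet readout, but expect one near A4V. Reduced expression and different interface mutations are worth screening, although neither is known to solve this. Confirm that any replacement stays soluble and still pairs poorly, for example by split luciferase.

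3. With a high baseline, measure each protein alone and together at 24 and 48 hours. Avoid simple background subtraction, since this pair can reduce each other's insoluble amounts on day one and both pellet on day two. A change indicates an effect on each other, which falls short of capture.

4. Look for association directly. Co-express fluorescent fusions, apply 0.1% saponin for 30 minutes, then fix and score monomer remaining in mutant inclusions. Human monomer fusions alone wash out, whereas mouse versions form inclusions.

5. Repeat with the tags exchanged and with every fusion alone. Monomer recruitment can appear with RFP and largely vanish with YFP, which is inconclusive. Avoid TurboRFP, which dimerizes and pushes even wild-type SOD1 into inclusions.

Cite capture in your justification only if association survives these controls, and limit the claim to overexpressing cells. An inconclusive outcome would not disprove your rationale, but the purchase would need other support.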